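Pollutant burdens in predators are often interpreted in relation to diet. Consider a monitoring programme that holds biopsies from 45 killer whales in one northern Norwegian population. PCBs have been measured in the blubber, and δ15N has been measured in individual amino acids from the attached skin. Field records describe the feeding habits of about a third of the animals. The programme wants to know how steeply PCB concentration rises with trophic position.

The slope depends on how trophic position (TP) is calculated. The conventional glutamic acid–phenylalanine equation puts killer whales about two levels too low and compresses their differences, because that gap widens less per step than assumed. Proline gives more plausible values in this population's skin:

TP = 1 + (Pro − Phe − 3.1)/4.5

Validate this before fitting anything, since it has a mixed record across laboratories and can misrank species. For whales with documented diets, estimates should approach one plus the diet-weighted mean TP of their prey. If they miss badly, do not use them as a predictor.

Otherwise, regress log lipid-normalised PCB concentration on TP, allowing for age and sex. Include only this population and tissue. Absolute TP is uncertain by around 1.5 levels, but these animals share much of that error. Refit with 5.5 replacing 4.5 for every whale, and report how the slope changes.

Occasional seal-eating may escape both TP and threonine. To look for it, cluster the whales' multi-amino-acid profiles and label the groups from the field records.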